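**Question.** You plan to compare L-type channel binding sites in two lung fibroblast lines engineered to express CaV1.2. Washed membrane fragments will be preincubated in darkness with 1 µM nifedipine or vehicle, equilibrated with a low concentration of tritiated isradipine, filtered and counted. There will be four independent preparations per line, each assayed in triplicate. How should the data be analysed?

**Model answer.** The target's signal is defined by subtracting what remains under one blocker. Such a difference misleads when the blocker also alters another process that feeds the measurement. In living lung fibroblasts, nifedipine can itself raise cytosolic calcium, so imaging experiments need a depolarisation test and a recorded wash-in before any agonist.

That interference requires a cell whose calcium can change. Washed fragments have no cytosol, and the readout is bound radioactivity. Nifedipine here simply competes with the label for its binding site, so the standard analysis applies.

Average the triplicates within each preparation. Subtract counts with nifedipine from counts with vehicle to obtain specific binding, convert to femtomoles, and divide by membrane protein. Compare the lines using the four independent values for each, and report the difference in binding at that label concentration with its confidence interval.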